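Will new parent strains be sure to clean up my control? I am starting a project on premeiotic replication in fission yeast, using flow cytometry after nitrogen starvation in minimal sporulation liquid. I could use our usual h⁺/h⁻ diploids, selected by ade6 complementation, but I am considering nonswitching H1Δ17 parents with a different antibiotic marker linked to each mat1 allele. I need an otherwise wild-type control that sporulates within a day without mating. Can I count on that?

Yes, provided you select for both markers. Ordinary ade6 diploids, even wild type, can include cells that mate or fail to express both mating types, probably because mat1 is unstable. Those cells might distort your DNA histograms. Double-selected H1Δ17 diploids activate both mating types more uniformly, do not mate, and sporulate within 24 hours, although synchrony is not assured. The selection may supply part of the benefit, so keep it. Mate your P and M parents on malt extract, streak the next day onto yeast extract with both antibiotics, and use double-resistant clones.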